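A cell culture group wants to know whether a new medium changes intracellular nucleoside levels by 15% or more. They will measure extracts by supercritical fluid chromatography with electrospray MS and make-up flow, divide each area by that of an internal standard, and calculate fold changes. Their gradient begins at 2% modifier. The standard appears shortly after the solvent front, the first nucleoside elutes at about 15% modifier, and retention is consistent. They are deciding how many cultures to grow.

A quick sample-size calculation could mistake avoidable instrument noise for variation between cultures and call for far too many flasks. The reason follows from how the areas arise.

A peak's area is the amount injected multiplied by the source's response while that peak elutes. The reported ratio is therefore the ratio of amounts multiplied by the ratio of two responses at different moments. Shared changes cancel. In CO2-rich effluent, however, the spray can pulse despite make-up flow, disturbing the early standard while sparing later analytes. Retention is determined upstream in the column, so it stays stable.

For independent errors, squared relative standard deviations add:

RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

A standard three times as noisy as the analyte thus gives the ratio ten times the analyte's measurement variance. The term to reduce is the standard's, which means having more modifier present when it elutes. Since the analytes must still be retained, the start belongs just below what the first one needs.

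1. Scout to 50% modifier. A reasonable first setup is hybrid-silica diol at 40 °C with 20 mM ammonium formate in methanol.
2. Confirm the first analyte's elution percentage, correcting for gradient delay.
3. Begin a few points below it, which here means about 11%.
4. Make about six injections of spiked cell extract at each of 11% and 2%. Compare RSDs for the standard, the analytes and their ratios. Erratic early MS areas with steady UV areas suggest pulsing.
5. Verify that early analytes are still resolved. If the standard joins the solvent front, or dividing by it adds scatter, use one that elutes among the analytes, isotope-labelled if the cells contain it.

The algebra is general, but the benefit of a higher start has only preliminary support and may vary with the hardware. Once step 4 has settled the gradient, estimate variation between cultures with that method and calculate the number needed.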